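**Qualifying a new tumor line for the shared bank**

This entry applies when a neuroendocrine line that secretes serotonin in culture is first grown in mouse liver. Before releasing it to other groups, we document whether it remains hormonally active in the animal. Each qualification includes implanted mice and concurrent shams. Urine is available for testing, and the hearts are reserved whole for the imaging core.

Most people would order urinary 5-HIAA, as a clinic would. That risks discarding a good line, because mouse 5-HIAA can barely move despite enough serotonin to remodel the right heart valves.

1. House mice singly in metabolic cages for their last 24 hours, so each sample matches one heart. Freeze the urine promptly to limit degradation.
2. Thaw, clear debris at 2,000 × g for ten minutes at 4°C, and adjust to pH 2–3 for stability.
3. Assay unconjugated serotonin itself by electrochemical HPLC or LC-MS/MS. Concentrations are low, so establish the quantification limit with sham urine.
4. Report ln[serotonin (nmol/L) ÷ creatinine (mmol/L)] against shams. Creatinine from the same sample corrects for urine dilution.
5. Run 5-HIAA alongside it in every new line before choosing a marker. The preference for serotonin rests on one model, and experience elsewhere is mixed.
6. Compare values with tricuspid and pulmonary valve volumes to see whether they follow disease. Never fail a line solely for unchanged 5-HIAA.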